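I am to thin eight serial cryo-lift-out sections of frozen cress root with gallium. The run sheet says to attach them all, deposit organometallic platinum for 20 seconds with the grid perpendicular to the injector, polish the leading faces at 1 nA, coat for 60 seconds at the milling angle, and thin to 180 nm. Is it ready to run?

A surface gets smoothed and then coated here, so I should ask what the beam crosses on its way in. An unprotected entry surface probably passes its irregularities down as grooves, which the coating inherits. With freshly cut sections, that can leave streaked lamellae.

But that requires a bare top during polishing. Our first deposition comes after sectioning and points straight at the tops, so they will already be capped. Cap, polish, coat is the right order, and 1 nA is gentle enough. Labs report mixed results with it, so my usual look at the polished face will tell me how it does here. I'll run the sheet as written.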